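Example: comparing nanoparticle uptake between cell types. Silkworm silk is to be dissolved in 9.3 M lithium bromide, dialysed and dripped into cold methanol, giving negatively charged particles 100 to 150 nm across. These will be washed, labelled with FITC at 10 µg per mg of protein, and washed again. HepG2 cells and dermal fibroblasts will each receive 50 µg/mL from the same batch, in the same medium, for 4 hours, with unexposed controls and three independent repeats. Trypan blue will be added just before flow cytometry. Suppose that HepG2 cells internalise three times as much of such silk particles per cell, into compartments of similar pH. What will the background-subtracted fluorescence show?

Following the label from the tube to the detector, the first place it could mislead you is the conjugation. FITC replaces some amino groups with negatively charged dye, which could alter the surface or encourage aggregation. However, you are offering only 1% dye by mass, not all of it will attach, and the particles are already negative, so their mutual repulsion should persist. Labelling would have to change them enough to favour one cell type's uptake route, which is unlikely at this loading. Both cell types receive the same batch in the same medium, so labelling efficiency, self-quenching and washing losses cancel in the ratio. Comparing size in medium before and after labelling would reveal any gross aggregation.

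The dye could also part company with the silk. Unreacted FITC should mostly leave in the washes, while digestion inside cells could release fluorescent fragments that one cell type exports faster. To flatten a threefold difference, HepG2 cells would need to lose about two thirds of their label while fibroblasts kept theirs. The thiourea linkage is reasonably stable over four hours, and methanol-treated silk is rich in beta-sheet and slowly digested, so loss on that scale is improbable.

At the cytometer, some particles will be on the surface and others in acidic compartments. Trypan blue quenches most of the surface signal and lets you exclude leaky cells. Acidity dims the internal fluorescein considerably, but with similar compartment pH it does so by a similar factor in both cell types, reducing brightness while preserving the ratio.

You should therefore see roughly three times as much background-subtracted fluorescence per cell in HepG2 cells as in fibroblasts. Use the mean of live single cells at identical detector settings, and subtract each cell type's own trypan-treated, unexposed control.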